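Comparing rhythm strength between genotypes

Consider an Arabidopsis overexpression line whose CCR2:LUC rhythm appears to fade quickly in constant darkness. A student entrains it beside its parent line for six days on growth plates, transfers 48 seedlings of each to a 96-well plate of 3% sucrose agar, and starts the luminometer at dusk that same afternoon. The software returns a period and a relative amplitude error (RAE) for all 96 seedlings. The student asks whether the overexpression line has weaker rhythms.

The usual approach is to compare mean RAE between genotypes, and its flaw is that it can reflect handling while overlooking seedlings that could not be fitted. This matters when loaded plates receive further light/dark cycles before recording. Rhythms can then become progressively more damped, peaks slip by about an hour per cycle, and the weakest seedlings drop out of the average. Such experiments need short, equal stays in the wells, with each failed fit scored as an RAE of 1.

Here, recording began on the day of transfer, so neither genotype had an extra cycle in the wells. Every seedling also contributes a value. The ordinary comparison is therefore sound.

The student should use the same fitting window, at least three cycles long, for both genotypes, average the RAEs of each, and report the difference with a confidence interval. Plotting the traces alongside will show the damping directly. A higher mean in the overexpression line, reproduced in independent sowings, supports the conclusion that its rhythms are weaker under these conditions. The schedule needs no change.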